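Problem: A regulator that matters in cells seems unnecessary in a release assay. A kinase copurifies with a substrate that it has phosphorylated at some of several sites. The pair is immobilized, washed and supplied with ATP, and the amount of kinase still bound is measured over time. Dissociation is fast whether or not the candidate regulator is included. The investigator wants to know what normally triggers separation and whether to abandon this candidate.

Every phosphate transfer leaves ADP in the kinase, and another ATP cannot bind until it leaves. When that departure is slow and regulated, a release curve depends on how many complexes still contain ADP. Nucleotide-free purification can empty the site, inflating basal release and concealing regulation. Keep the candidate until you have refilled the site.

1. Equilibrate the beads in 10 mM MgCl₂, 150 mM NaCl and 20 mM Tris pH 7.4.
2. Reserve half without nucleotide and preload the rest with 10 µM ADP. Choose a time beyond which further loading no longer lowers release by ATP alone. Do not rinse in plain buffer afterward, since that can undo the loading.
3. Challenge both sets with buffer, 100 µM ATP, regulator, and regulator plus ATP. Test multiple regulators individually as well as together. Free ADP competes with ATP, so titrate their ratio for your system and then keep it constant.
4. Begin with a 15-minute time course at 16 °C, including time zero. Temperature and duration can change which components seem necessary.
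5. Express kinase relative to immobilized substrate, setting time zero to one. Obtain the rate constant k and resistant fraction P from F(t) = P + (1 − P)exp(−kt).
6. Run nonhydrolyzable AMP-PNP in place of ATP to see whether occupying the pocket is enough.

A burst followed by a plateau in unloaded samples suggests mixed occupancy, with roughly 1 − P empty. The diagnosis is supported if preloading reduces the burst and the regulator brings release back.

This approach rests on bead assays of a single complex, and only a direct ADP dissociation measurement establishes faster exchange. It is unlikely to help if catalysis has not occurred or ADP departure is not rate-limiting. When preloading has no effect, turn to absent partners, membranes or phosphatases.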